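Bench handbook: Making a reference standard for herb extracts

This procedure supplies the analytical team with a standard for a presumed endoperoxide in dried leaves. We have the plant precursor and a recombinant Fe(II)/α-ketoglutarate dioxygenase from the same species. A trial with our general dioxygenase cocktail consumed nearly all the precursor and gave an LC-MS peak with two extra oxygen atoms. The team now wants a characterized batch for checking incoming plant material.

The natural first move is to enlarge the general cocktail, ferrous salt and all. Yet surplus Fe(II) can isomerize an endoperoxide, leaving you with a pure standard of the right mass and the wrong identity.

1. Prepare the enzyme without chelators and begin with no iron supplement, because its bound metal may suffice.
2. Combine roughly 10 µM enzyme, 250 µM precursor, 4 mM ascorbate and 2.5 mM α-ketoglutarate in 50 mM Tris-HCl, pH 7.5. Add 100 µM FeSO₄ to a duplicate only, to expose any change in product.
3. Incubate at 30 °C, sampling up to 2.5 hours. Avoid acidic quenches, which can damage peroxides.
4. Compare retention times, since mass cannot separate isomers. If iron substitutes a new equal-mass peak, make the batch without it. If the products match, either recipe works.
5. Rescue inactive enzyme with at most about one equivalent of iron, so that little remains free.
6. Test whether Fe(II) and ascorbate alone isomerize the product, as this precaution rests on limited evidence.
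7. Before release, supplement NMR with Pd/C hydrogenolysis. A 2.016 Da gain supports O–O cleavage, although mixtures can obscure it.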